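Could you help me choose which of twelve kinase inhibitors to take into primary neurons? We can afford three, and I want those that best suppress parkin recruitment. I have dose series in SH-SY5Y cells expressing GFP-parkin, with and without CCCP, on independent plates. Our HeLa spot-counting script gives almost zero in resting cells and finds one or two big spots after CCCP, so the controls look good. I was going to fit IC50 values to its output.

A ranking from those counts could discard your most useful compounds. An inhibitor can remove much of the parkin from a large spot that still counts as one, making its curve look flat or its potency weak. Good CCCP controls do not exclude this.

Reanalyze the images before fitting anything. Make sure the size filter keeps large clusters, then sum the spot areas in each cell and divide mean spot fluorescence by the mean in that cell's remaining cytoplasm. Give spotless cells zero area, omit their undefined ratios, and report their share.

Commit to area and intensity now, on the basis of the morphology. Fit dose responses to both, and favor compounds that lower them consistently across plates, keeping counts alongside. Set aside doses that cause cell loss, and inspect the mitochondria, since altered clustering can change area too.

The evidence is too narrow to predict how much counts distort your ranking. Before ordering neurons, confirm that submaximal CCCP gives intermediate readings, and image your finalists later to see whether they merely delay recruitment.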